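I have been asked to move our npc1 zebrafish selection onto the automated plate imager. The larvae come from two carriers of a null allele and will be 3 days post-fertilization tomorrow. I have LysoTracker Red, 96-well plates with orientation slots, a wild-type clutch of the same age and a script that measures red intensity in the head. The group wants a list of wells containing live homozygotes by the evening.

My first thought is to scan straight after staining, while the signal is strongest. But normal fish take up the dye too, and mutants start out barely brighter. With three siblings for every mutant, the top of my ranking would contain plenty of wrong fish. I need to measure which larvae keep the dye. Mutant olfactory placodes stay lit for hours while normal ones fade, so my most important setting is the delay before the scan. Extra rinses cannot stand in for it.

This is the order I will follow.

1. I will rinse both clutches twice in egg water.
2. I will dilute the 1 mM LysoTracker Red DND-99 stock 1:1000 and stain for an hour in the dark.
3. After three rinses, I will put the fish in clean egg water and leave them in the dark 28.5°C incubator for two hours.
4. Only then will I anesthetize them in 0.16 mg/ml tricaine and load the plate.
5. I will scan the wild types first, measuring the paired placodes in front of the eyes. If those have not faded, all the fish get fresh water and more time.
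6. I will scan the rest at the same exposure, list the wells with persistently bright placodes and rinse those fish out of the anesthetic.

Each plate needs its own staining start, a little over three hours before its scan. Otherwise later plates will have faded for longer.

About 24 of every 96 larvae from the cross should qualify. If half do, I will suspect the washout first. The two-hour interval is thinly documented, so I will scan a pilot at one, two and three hours and genotype it all. That will tell me what share of my picks are mutants and what share of the mutants I find.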